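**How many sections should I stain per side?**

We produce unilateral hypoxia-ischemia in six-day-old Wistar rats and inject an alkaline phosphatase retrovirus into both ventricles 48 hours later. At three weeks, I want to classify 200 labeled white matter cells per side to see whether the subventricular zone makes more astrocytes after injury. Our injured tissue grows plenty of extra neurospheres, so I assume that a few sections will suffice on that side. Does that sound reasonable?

A conventional retrovirus marks only the cells it can reach that are dividing around the time of injection, and most of those are progenitors. Hypoxia-ischemia kills many progenitors while the rare stem cells survive and expand. That is probably why extra neurospheres can go together with fewer labeled cells. Budget more sections for the injured side.

Harvest a few pups 48 hours after injection and divide the injured labeled count by the contralateral count. Call this R, and plan on about 1/R times as much injured tissue. Do measure it yourself, since the evidence is limited to one model and injection time. Include hypoxia-only shams to check your baseline.

At three weeks, measure R again in matched white matter, correcting for any unequal sampling. Then calculate:

Astrocyte count ratio = R × (injured astrocyte fraction / contralateral astrocyte fraction).

Stopping at 200 cells per side hides the totals you need. If R were one third, a tripled astrocyte share would mean no extra labeled astrocytes. Report counts alongside fractions, and consider selective death before claiming a change of fate.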